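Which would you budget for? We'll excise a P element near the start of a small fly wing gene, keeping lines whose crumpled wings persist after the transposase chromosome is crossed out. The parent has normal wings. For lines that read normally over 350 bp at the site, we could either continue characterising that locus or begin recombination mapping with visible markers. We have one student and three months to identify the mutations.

Many would suspect ongoing somatic excision of causing the wing defect, but yours will persist without transposase. The choice really depends on how much a normal sequence at a repair site says about its surroundings. It can only exclude damage within the read, and treating it as more sends the search away from the region prematurely.

With just 350 bp examined, your wing gene would remain a strong candidate. Your student could spend all three months mapping a supposedly unrelated mutation back to where you began.

I'd stay with the locus. A P element can vanish completely from a line that nonetheless has a tiny insertion or deletion 1–2 kb away. Repair is probably the source, although that rests on little evidence.

Have the student tile the promoter and complete transcript with overlapping PCRs from homozygotes, reaching no less than 2 kb on either side of the site. Every product needs sequencing, because an ordinary gel won't reveal a few missing bases. Include the parental insertion stock and background strain, and verify mutant-specific changes in a second reaction. Set up crosses to a spanning deficiency at the same time, and save the mapping for lines that complement it and match the parent across the region.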